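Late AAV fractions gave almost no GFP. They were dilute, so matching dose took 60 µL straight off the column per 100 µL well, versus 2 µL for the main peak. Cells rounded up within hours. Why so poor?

The column buffer most likely injured the cells. Rounding within hours is typical of osmotic or pH shock, and those wells got 30 times more eluate than the main peak wells. If this was anion exchange, late fractions are also saltier and often near pH 9. You can't judge the vector's potency from this result yet.

Exchange both the late fractions and the main peak into PBS with 0.001% poloxamer 188, using prerinsed 100 kDa centrifugal filters and three roughly tenfold washes. Concentrate, retiter after DNase treatment, and dose in equal volumes at no more than 10% of the well. If material is scarce, lower the MOI for both samples until the late fraction fits in 5 µL, and read by flow cytometry.

On the same plate, test 60 µL of matching buffer from a blank run, alone and with 2 µL of main peak. Rounding and lost GFP would confirm the buffer effect. If the blank is harmless, check the fractions for endotoxin or other coeluting contaminants.

If the cells stay healthy after exchange but GFP per genome remains low, the late particles probably are less active, as deamidated or aggregated capsids can elute there. Compare three or four doses to size the gap, and leave those fractions out of the pool if it holds.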